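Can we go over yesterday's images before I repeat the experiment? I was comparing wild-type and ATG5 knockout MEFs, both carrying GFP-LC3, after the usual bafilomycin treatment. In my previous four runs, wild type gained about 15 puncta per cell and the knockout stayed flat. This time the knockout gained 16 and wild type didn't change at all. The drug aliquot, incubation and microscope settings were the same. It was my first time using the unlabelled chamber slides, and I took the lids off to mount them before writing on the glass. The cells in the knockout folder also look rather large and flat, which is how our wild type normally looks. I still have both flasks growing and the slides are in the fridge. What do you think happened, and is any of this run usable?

You most likely swapped the slides once the lids were off. Both the response and the morphology are reversed, and ATG5 knockouts can't lipidate LC3, so they shouldn't gain your usual wild-type count.

Check the slides against the image folders first, in case only the filenames were swapped. Then blot both flasks for ATG5 (the ATG12 conjugate runs near 55 kDa) or genotype them, to exclude an earlier mix-up.

The run is recoverable if you can establish identity independently, for example by lifting the coverslips and staining for p62, which should be much higher in untreated knockouts. Document any correction. Otherwise exclude it, since relabelling by the expected result is circular. With four good runs, I'd simply repeat it, marking the frosted end in pencil before seeding.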